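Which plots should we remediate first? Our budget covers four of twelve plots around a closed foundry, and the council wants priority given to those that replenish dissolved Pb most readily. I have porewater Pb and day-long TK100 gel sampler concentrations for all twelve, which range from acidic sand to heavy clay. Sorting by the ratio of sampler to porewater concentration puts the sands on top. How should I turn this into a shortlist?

Remeasure all twelve soils with Chelex samplers before choosing any. Keep deployment conditions identical, divide each Chelex-derived Pb concentration by its porewater concentration, and shortlist the four highest ratios.

TK100 releases protons and seems to mobilize Pb that would otherwise stay sorbed. Expect ratios inflated around threefold, and perhaps tenfold in weakly buffered soil. Your sands may therefore head the list simply because they acidify easily, sending the money to the wrong plots. Dividing everything by one factor cannot repair the order. If you cannot remeasure, present the figures as unranked upper bounds.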